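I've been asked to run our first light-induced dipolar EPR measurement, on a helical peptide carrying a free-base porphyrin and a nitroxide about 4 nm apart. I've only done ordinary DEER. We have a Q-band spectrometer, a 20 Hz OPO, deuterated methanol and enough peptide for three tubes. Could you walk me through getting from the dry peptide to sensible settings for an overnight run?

I'd start with LaserIMD, which observes the nitroxide while a laser flash replaces the DEER pump pulse. LiDEER, which observes the triplet and pumps the nitroxide, is your fallback.

Make one tube first, at 50 to 100 µM in deuterated methanol with about 2% D2O, checking concentration by porphyrin absorbance. Work in dim light, degas by freeze-pump-thaw in quartz, and flash freeze to a clear glass.

At 20 K, excite near 515 nm with 1 to 2 mJ at the sample. Sit on the nitroxide maximum with your usual observer pulses and one sequence per flash. Use 20 Hz, dropping to 10 Hz if the echo is badly saturated. Align the light by maximising the triplet echo outside the nitroxide spectrum, and find its arrival time with a photodiode.

Use the refocused version, ReLaserIMD, for a clear zero time. Keep your DEER observer sequence, with τ1 around 600 ns and τ2 around 4 µs, and step the flash like the pump in 16 ns increments. At 4 nm, expect a period near 1.2 µs.

Before leaving, confirm that the modulation disappears with the beam blocked and holds steady for half an hour with it open. If it fades, reduce the energy. Save scans separately so that overnight bleaching cannot spoil the good ones.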